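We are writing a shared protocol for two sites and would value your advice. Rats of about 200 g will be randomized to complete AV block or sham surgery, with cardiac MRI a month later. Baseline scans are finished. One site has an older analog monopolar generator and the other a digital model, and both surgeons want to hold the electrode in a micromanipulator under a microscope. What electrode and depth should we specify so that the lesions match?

Specify surface contact with zero penetration. However precisely a manipulator advances a needle, tissue adheres once current flows, and retraction can open a fatal tear. A lesion made from outside still reaches the node.

Give both sites identical 0.8 mm wires with smoothly rounded ends. Allow no 2 mm substitutes, since these generally reach the aorta and cause lethal hemorrhage.

Each surgeon should open the right third interspace, displace the auricle with a pointed swab, and lower the wire until it just rests on muscle between the fat pad and aorta. Confirm a gap from the aorta throughout the heartbeat and breathing cycle. Start at 20 W for 5 seconds on coagulation, permitting one further application if dissociation is absent after a minute. Shams get the same placement unpowered. Observe all animals closely for two hours, and obtain five-minute ECGs one, two and four weeks later.

This may not transfer equally, as results between laboratories are inconsistent. Have each site pilot its generator and count lasting block among all its operated rats.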